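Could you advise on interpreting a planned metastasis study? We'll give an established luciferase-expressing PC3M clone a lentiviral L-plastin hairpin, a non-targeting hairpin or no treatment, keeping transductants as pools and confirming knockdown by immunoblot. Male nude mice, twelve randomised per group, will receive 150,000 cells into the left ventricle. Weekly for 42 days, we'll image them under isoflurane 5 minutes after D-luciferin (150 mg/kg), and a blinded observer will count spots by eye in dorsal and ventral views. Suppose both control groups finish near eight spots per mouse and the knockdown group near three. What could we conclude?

Let's ask how much dimmer the knockdown cells would have to be to hide five of eight spots. If visible lesions span roughly a hundredfold in brightness, we would need something like a tenfold to twentyfold loss. A twofold loss would hide about one spot and delay detection by one doubling, perhaps three to five days out of 42. All groups come from one luciferase clone, pools average over lentiviral insertion sites, and the non-targeting group matches untreated cells. Severe dimming is therefore unlikely, and a plate reading of light per cell would readily check it.

Next we can set substrate supply against timing. A 25 g mouse receives about 3.75 mg of luciferin, over ten micromoles, far more than small lesions consume. If we inject intraperitoneally, five minutes is before the usual peak at roughly 10 to 20 minutes. We might lose around half the signal and miss the faintest spots, but we do so in every group, which is unlikely to create an eight-to-three difference.

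Finally, we have only one targeting sequence. The immunoblot confirms that it lowers L-plastin, but the non-targeting hairpin cannot reproduce its particular off-target effects. One of those would have to cut detectable colonisation by more than half. That is possible, although loss of an actin-bundling protein involved in motility is the likelier explanation.

We can conclude that the L-plastin hairpin reduces detectable metastases by about 60% over 42 days, supporting a role for L-plastin in PC3M colonisation from the bloodstream. A second hairpin or resistant rescue would secure that attribution. The counts combine survival, seeding and outgrowth, so they don't identify which step is affected, and cardiac injection doesn't test escape from a primary tumour.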